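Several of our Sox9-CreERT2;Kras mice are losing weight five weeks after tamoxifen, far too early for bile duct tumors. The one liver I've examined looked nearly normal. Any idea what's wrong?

My best bet is Kras-driven disease outside the liver. Sox9-CreERT2 also recombines in the pancreas, gut, skin and other epithelia, where lesions can outpace anything in the bile ducts. Look in their mouths today, under brief isoflurane if needed, since even a small growth can stop a mouse eating.

I would consider these, in roughly this order:

- Oral or forestomach papillomas can develop within weeks of Kras activation. Check the lips, tongue, palate and incisors. An empty stomach or weight gain on soft food points to a feeding problem.
- Lung hyperplasia or adenomas can cause wasting, often with fast breathing and heavy or nodular lungs.
- Pancreatic or intestinal lesions can impair digestion, although Kras alone usually acts slowly there. Look for weight loss despite a good appetite, pale or loose stools, and a firm or shrunken pancreas.
- Oil peritonitis is possible if you injected the tamoxifen. It leaves adhesions and white deposits, and should also affect injected Cre-negative littermates. Gavage avoids it. Direct tamoxifen toxicity normally shows much earlier.

The quickest way to decide is a full necropsy of the next affected mouse alongside a tamoxifen-treated control. Open the digestive tract from mouth to anus, and fix the head, esophagus, stomach, rolled intestine, pancreas and inflated lungs. Include the liver and extrahepatic duct, since early biliary lesions can be microscopic. Freeze a piece of any lesion for PCR of the recombined Kras allele.

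Meanwhile, tell your vet, put mash or diet gel on the cage floor, and weigh daily, euthanizing for labored breathing or at your protocol's weight limit.

If the disease is extrahepatic, pilot a single lower tamoxifen dose, around 50 mg/kg, accepting less biliary recombination. Adding Pten loss or DDC injury may bring tumors forward, though DDC itself causes weight loss. If losses continue, deliver the oncogenes locally by biliary injection or liver electroporation, remembering that the latter mainly targets hepatocytes.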